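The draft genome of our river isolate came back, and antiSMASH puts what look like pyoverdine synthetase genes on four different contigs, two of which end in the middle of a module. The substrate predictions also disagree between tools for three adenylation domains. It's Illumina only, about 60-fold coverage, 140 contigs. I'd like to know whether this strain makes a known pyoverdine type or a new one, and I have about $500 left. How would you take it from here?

I'd spend the first $100 to $200 on Nanopore sequencing and keep the rest for mass spectrometry of the pigment. Synthetase modules are repetitive, so more Illumina coverage is unlikely to join those contigs, and even complete genes won't settle every substrate.

- Send gently extracted, unvortexed DNA to a bacterial genome service, aiming for at least 50-fold coverage. Assemble with Flye, or use their assembly, and polish with your Illumina reads.
- Rerun antiSMASH. Two or more loci are normal, and the conserved chromophore synthetase gene pvdL often lies apart from those for the variable peptide. Compare the latter with characterized strains by module count, order and epimerization domains. For the three disputed domains, trust close relatives with known products over a vote between tools. A close match in the FpvA receptor is useful support.
- Meanwhile, grow 50 to 100 mL in succinate medium without added iron for about 48 hours at 25 to 28 °C. Adjust the supernatant to pH 6, bind it to XAD-4 or a polymeric cartridge, wash briefly and elute with 50% methanol. Process PAO1 alongside if you have it.
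- Ask a core facility for high-resolution LC-MS/MS in positive mode, including doubly charged ions. Get a quote first, but two samples often fit the remaining budget at academic rates.

Expect several related peaks, since one strain makes the same peptide with different side chains. Adding iron to an aliquot helps identify them, because the complex is 52.91 Da heavier.

If the mass, fragments and module order match a published pyoverdine, you can reasonably call it that type. If they agree with each other but match nothing, you have a good candidate for a new one, and proof will need a collaborator for NMR and chiral amino acid analysis. If MS is too expensive, ask a siderotyping lab to compare it with reference strains by isoelectric focusing.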